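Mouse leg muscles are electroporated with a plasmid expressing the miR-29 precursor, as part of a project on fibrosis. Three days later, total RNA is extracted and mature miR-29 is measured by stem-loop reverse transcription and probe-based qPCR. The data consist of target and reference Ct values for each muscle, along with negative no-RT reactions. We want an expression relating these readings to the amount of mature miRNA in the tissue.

Let R be the amplifiable template generated from mature miRNA. Precursor-encoding DNA survives extraction and can also generate template, which the probe does not exclude. Call its RT-dependent contribution D and its smaller, RT-independent contribution d.

The complete reaction measures R + D + d. Omitting reverse transcriptase leaves only d, so a negative control says nothing decisive about D. Separating the terms requires removing DNA while retaining reverse transcription.

Therefore, incubate one aliquot with DNase I and a matched one without it, heat-inactivate both, and reverse transcribe 10 ng of each. Let N be the reference template, assumed unaffected by digestion, and define ΔCt = Ct(target) − Ct(reference). With doubling each cycle and an assay constant k:

ΔCt mock = k − log2[(R + D + d)/N]

ΔCt treated = k − log2(R/N)

Subtracting gives:

**(R + D + d)/R = 2^(ΔCt treated − ΔCt mock)**

A two-cycle difference thus means fourfold inflation, and only the treated value tracks R. This assumes complete digestion, which you can check by processing pure plasmid both ways. Evidence for inflation comes from a few assays in transfected cells, so measure its size in muscle.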